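# Mapping ubiquitin on cysteine, serine or threonine by mass spectrometry

Thioester-linked and ester-linked ubiquitin on abundant E2 enzyme charged in vitro both yield identifiable diglycine peptides after five minutes of boiling, SDS-PAGE, in-gel trypsin digestion and ordinary LC-MS/MS. Routine preparation is therefore workable for identifying such abundant conjugates.

However, a working standard does not rule out lability at a missing site. Serine-linked conjugates lose ubiquitin after 10 minutes at 95 °C, or overnight at pH 8 and 37 °C. Cellular ester sites can be mapped, but the fraction surviving this workflow is not established, nor is its performance with dilute standards or threonine esters.

Denature scarce samples in SDS at room temperature. Omit thiols such as DTT, which cleave thioesters. If you need reduction, use TCEP, which preserves UbcH7 and Parkin thioesters on gels.

For thioester and ester standards, charge wild-type UbcH5c and its C85S mutant, respectively. Incubate 0.5–10 μM E2, 0.028 μM E1 and 0.2 μM ubiquitin for 30 minutes at 37 °C in 50 mM Tris-HCl pH 7.5, 50 mM NaCl, 5 mM MgSO4 and 5 mM ATP. Include controls without ATP. Digest Coomassie-stained conjugate bands overnight with 10 ng/μL trypsin in 50 mM ammonium bicarbonate and 5% acetonitrile. This digest is near pH 8, so it also risks ester loss. Extract with 50% acetonitrile and 5% formic acid. Avoid iodoacetamide, whose double adduct mimics diglycine.

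Search for +114.0429 Da on lysine, cysteine, serine and threonine, including charges three and four. The wild-type standard validates thioester survival only when fragments place the mass on cysteine.

To check your workflow, compare boiled and unheated portions of sample and standards by gel or blot. If boiling weakens conjugates, avoid heat. Otherwise, boil only abundant samples. Then analyse everything by MS. If standards fail, troubleshoot preparation. If only the substrate fails, compare an acidic digest. If both work, proceed. Without this check, keep samples unheated and thiol-free.

For the acidic digest, try Arg-C Ultra and Lys-C for three hours at pH 5 and 37 °C. This improves detection of ADP-ribose esters about tenfold, but a benefit for diglycine is not established.

If the site remains missing, look for depletion of unmodified peptides by SILAC. Separately digest light high-molecular-weight and heavy unmodified gel bands, mix, and normalise light-to-heavy ratios across the protein. Variation between peptides can exceed the depletion, so mutate candidate residues. A recovering ratio implicates the residue without identifying its modification. Unchanged total ubiquitination does not exclude a site, because other residues may compensate. Report the linkage as unresolved until fragment spectra identify it.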